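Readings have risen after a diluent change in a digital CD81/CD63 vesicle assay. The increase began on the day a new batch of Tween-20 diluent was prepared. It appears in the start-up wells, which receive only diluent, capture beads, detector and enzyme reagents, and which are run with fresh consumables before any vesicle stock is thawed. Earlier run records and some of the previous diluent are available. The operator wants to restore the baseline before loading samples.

The usual first move is to remake the diluent and repeat the blanks, and that is appropriate for this fault.

In wells containing vesicles, a rise with Tween-20 can have a different origin. High concentrations probably break membranes into additional pieces that each retain both markers, and a disrupted control is then better made by sonicating for around 20 minutes. These start-up wells contain no vesicles, so there is nothing to fragment. Treat the increase as reagent background.

1. Review the preparation record. Check the detergent dilution, blocking protein, salt and pH, since errors in any of them can alter nonspecific binding.
2. Inspect the stocks for cloudiness, precipitate and expired dates. Replace anything doubtful.
3. Make fresh diluent in a clean container, following the validated recipe.
4. Run replicate blanks in the previous, suspect and fresh diluents together. Use the same beads, detector, enzyme and substrate so that only the diluent varies.
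5. Compare average enzymes per bead with the historical blank range. If only the suspect batch is high, discard it. If the fresh batch is also high but the previous one is normal, replace its ingredients one at a time.
6. If all three are high, examine the shared reagents by omitting the detector. A return to low signal points toward the detector, while persistent signal points toward the enzyme conjugate, substrate, beads or washing.
7. Replace the implicated reagent, or perform the manufacturer's washer maintenance, and repeat the blanks.
8. Once the blanks pass, run a new calibration curve and the routine quality controls in the accepted diluent.

Resume sample testing when both blanks and controls meet their established limits. Avoid simply subtracting the elevated background, because its added noise can still obscure weak samples. Record the faulty batch and review any other runs that used it.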